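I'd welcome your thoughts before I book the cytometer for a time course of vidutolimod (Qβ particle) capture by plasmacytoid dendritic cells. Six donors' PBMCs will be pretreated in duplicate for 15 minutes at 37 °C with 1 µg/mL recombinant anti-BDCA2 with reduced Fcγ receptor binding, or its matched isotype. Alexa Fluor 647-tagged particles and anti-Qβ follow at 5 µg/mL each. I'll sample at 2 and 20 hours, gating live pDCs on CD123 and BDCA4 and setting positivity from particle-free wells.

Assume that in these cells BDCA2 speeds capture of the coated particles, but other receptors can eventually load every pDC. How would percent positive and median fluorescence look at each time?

At 2 hours, expect anti-BDCA2 to lower both the percentage of positive pDCs and their median fluorescence relative to isotype. At 20 hours, both groups should approach 100% positive, while the median will probably remain lower with anti-BDCA2, although that gap may narrow.

The two measures behave differently because percent positive only asks whether a cell has crossed the threshold set by your particle-free wells. Early on, slower capture leaves more cells below it. Once other receptors have carried every cell past it, the percentage has reached its ceiling and cannot distinguish light from heavy loading. Particles carrying many dye molecules can reach that ceiling quickly, so even at 2 hours the median may show the clearer difference.

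Median fluorescence follows the amount accumulated per cell. Alexa Fluor 647 stays bright in acidic endosomes, so a head start tends to persist while uptake continues. The medians would converge only if loading plateaued at the same level in both groups, which your assumption leaves open. Equal percentages at 20 hours would therefore be fully compatible with a real role for BDCA2.

Anti-BDCA2 masks and internalises its target, but your CD123 and BDCA4 gate does not rely on that marker. Keep both time points, take the median of the whole live pDC gate, and compare each donor with their own isotype wells at each time.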